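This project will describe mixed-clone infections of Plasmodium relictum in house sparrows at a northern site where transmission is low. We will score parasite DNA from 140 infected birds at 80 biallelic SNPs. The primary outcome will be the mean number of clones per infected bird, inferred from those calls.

We will run THE REAL McCOIL's categorical method with maxCOI realistic for this site and a starting value within it, reporting both. A generous cap of 20, starting at the default 15, gives some single-clone samples without heterozygous calls estimates in the teens in simulated low-transmission P. falciparum, where a cap at the true maximum is more accurate. As that evidence concerns simulated human malaria, we will check our birds directly. Those with no heterozygous calls should be near 1, and any estimated far higher will be classed as likely artifacts.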